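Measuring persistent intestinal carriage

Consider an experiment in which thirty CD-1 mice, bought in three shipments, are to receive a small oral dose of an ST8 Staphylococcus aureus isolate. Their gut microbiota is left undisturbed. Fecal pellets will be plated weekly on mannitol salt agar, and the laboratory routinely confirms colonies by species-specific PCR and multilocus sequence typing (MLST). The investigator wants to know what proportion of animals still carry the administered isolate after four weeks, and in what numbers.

Identify recovered colonies with a method finer than MLST, and screen each shipment before dosing. Commercial mice may already harbor S. aureus, and it need not belong to a distinctive mouse lineage. An ST8 resident passes every routine test described above. It may also exclude the administered isolate, so that apparent colonization is complete when true recovery is zero.

Begin with nonlethal nasal and fecal cultures, and store any isolates. A clean first shipment does not clear the other two. Cages containing carriers are excluded, or housed and analyzed separately. Because screening can miss carriage, each shipment also supplies separately caged sham controls, which should remain negative.

Next, sequence the spa repeat region of several random colonies per mouse, together with the stock and any residents. Choose the number n so that (1 − f)^n, the probability of missing a strain at frequency f, is acceptably small. About 95% detection requires fourteen colonies for a 20% minority and twenty-nine for a 10% minority. Selective plating can reveal rarer cells, provided residents have been shown not to grow on the medium.

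A spa type unlike the stock's points to another strain. A match supports identity, but requires whole-genome comparison or a validated strain-specific marker when residents share that type or baseline status is unknown.

Finally, report the proportion of mice with confirmed inoculum, and estimate burden as total CFU multiplied by the matching fraction. If half the typed colonies match, half the count is credited to the inoculum. Mismatches concentrated in a cage or shipment suggest prior carriage, and failure there does not predict failure in noncarriers.

This procedure has not been formally validated. Residents sharing the inoculum's sequence type are known from incidental observations at one facility, and exclusion was inferred from failure to recover the inoculum. Each laboratory should use its baseline cultures to judge its own risk.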